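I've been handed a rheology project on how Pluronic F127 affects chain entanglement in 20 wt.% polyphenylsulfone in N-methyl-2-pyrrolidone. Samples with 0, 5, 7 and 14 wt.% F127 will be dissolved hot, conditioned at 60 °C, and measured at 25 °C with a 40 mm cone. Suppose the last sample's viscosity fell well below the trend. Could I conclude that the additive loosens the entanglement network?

That would be a molecular explanation for a bulk measurement, and it presumes one phase throughout. Warm conditioning doesn't guarantee this, because some blends are driven apart by heat. Once there are droplets or layers, a thinner phase can lubricate the flow and imitate a change in the chains.

At 25 °C, this system tolerates about 10 wt.% F127. My first three samples are within that limit, but the fourth is two-phase from 20 °C to roughly 200 °C. A low reading could reflect separation, so it wouldn't establish anything about entanglement.

No warmer conditioning will rescue that sample. It needs chilling to about −16 °C after its last heated step, followed by a return to room temperature only. I'll remix any layers, try a sealed overnight chill, and allow a few hours on the bench. Once it is transparent and smooth, I'll load it promptly at 25 °C. Demixing resumes slowly at rest, but shear might change that, so I'll check clarity afterwards too, and report the value as that of a metastable solution.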